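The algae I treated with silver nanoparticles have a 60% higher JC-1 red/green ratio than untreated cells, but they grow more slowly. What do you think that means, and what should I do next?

I would suspect a staining or optical effect before concluding that the mitochondria are more polarized. Slower growth fits silver toxicity, and a higher ratio doesn't necessarily mean healthier cells.

My first guess is altered dye loading. Silver can damage membranes and impair efflux, letting in more JC-1 and producing more red aggregates. Larger or clumped cells, or fewer cells sharing the same dye, can do likewise. Next comes optical interference, since chlorophyll can leak into the red channel and silver particles can absorb blue excitation light or quench fluorescence. Real hyperpolarization is also possible, for example if stalled cells use less ATP.

Start with your existing raw red and green values. Falling green with steady red suggests interference, while both rising suggests greater uptake.

Then repeat with three independent cultures per condition, washed and matched for cell count, because the particles distort optical density. Stain with about 2 µM JC-1 for 20 to 30 minutes in the dark, and collect red around 590 nm, excluding anything above 620 nm. For both groups, include unstained cells and cells given 10 to 20 µM CCCP. Also spike particles into stained control cells just before reading.

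An instant shift after spiking indicates optical interference, and a difference between unstained samples indicates background to subtract. If the extra red survives CCCP, it probably isn't reporting potential. CCCP can even raise the ratio in the nonphotosynthetic alga Prototheca wickerhamii. That may not apply to your species, but unless CCCP clearly lowers the ratio in your untreated cells, your increase can't tell you whether or which way potential changed. If CCCP brings both groups to the same low ratio, hyperpolarization becomes more credible, though loading could still differ. Check by microscopy that the red is in mitochondria, and use SYTOX Green on a separate aliquot to test for leaky membranes.

If the increase holds up, confirm it with TMRM at around 50 nM, with its own CCCP control, and measure dark oxygen consumption, which is also your fallback if JC-1 proves unreliable. To explain the slow growth, measure photosynthetic efficiency (Fv/Fm) and include silver nitrate matched to the dissolved silver concentration, since released ions often account for much of the toxicity.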